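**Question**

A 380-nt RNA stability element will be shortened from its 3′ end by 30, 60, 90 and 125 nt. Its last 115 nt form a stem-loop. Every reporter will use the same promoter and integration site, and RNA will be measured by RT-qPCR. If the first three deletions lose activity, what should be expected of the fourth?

**Model answer**

Chromosomal position effects are the usual worry, but the shared integration site removes them. More significant is that three deletions damage a folded unit, whereas the fourth eliminates it. What survives a cut can suppress its neighbours, so function need not decline steadily with length. Beta-spectrin, for example, barely binds one partner after losing its first domain, yet binds strongly after losing one more helix, probably because the site is uncovered.

Here the first three constructs retain stem sequence that might mispair with the core. Extrapolating from them could add over 100 unnecessary nucleotides to the element.

The fourth may therefore be active. This is not assured, since the evidence for such recovery comes from one element, but a run of inactive truncations cannot show that the stem-loop is required. Test the fourth regardless, with neighbouring deletions of 120 and 135 nt. Score each as (construct − no element)/(full length − no element), setting the cutoff from control scatter. Take the shortest reproducibly active version as the provisional boundary, however many longer versions fail.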